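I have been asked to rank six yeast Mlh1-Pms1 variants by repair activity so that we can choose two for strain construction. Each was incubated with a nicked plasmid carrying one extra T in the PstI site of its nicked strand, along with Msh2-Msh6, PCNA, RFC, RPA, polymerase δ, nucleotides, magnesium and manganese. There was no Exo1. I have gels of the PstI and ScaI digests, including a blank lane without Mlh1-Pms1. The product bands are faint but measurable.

Before ranking anything, I need to know how much of each band required synthesis. PstI can nick the insertion-free strand of an unrepaired +T site. If Mlh1-Pms1 has cut the other strand within about five nucleotides, the DNA usually separates into repair-sized fragments. Few molecules do this, but with bands so faint, a variant that nicks well and repairs poorly could rank too high. The existing blank cannot reveal that because it lacks the endonuclease.

The essential addition is a tube without polymerase for every variant and for wild type, since each may nick differently. Here is my order of work.

1. I will digest supercoiled, covalently closed substrate with PstI alone and look for nicked circles, then confirm cleavage using oligonucleotide heteroduplexes nicked near the insertion.
2. If a C-C substrate is available, I will switch, since it is much less susceptible, though not immune.
3. I will rerun each reaction beside a partner missing only polymerase δ. Msh2-Msh6, the other proteins, nucleotides and metals all stay.
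4. After both digests, I will calculate 100 × fragments / (fragments + full-length linear DNA), subtract the partner's value, and report both raw numbers.
5. I will check once that endonuclease-dead Mlh1-Pms1 abolishes the polymerase-free signal.
6. I will test mispair dependence with Msh2-Msh6(F337A), because polymerase δ can also restore the site by strand displacement. This mutant binds mispairs poorly but still restrains displacement, so true mismatch repair should vanish. I will not subtract a tube lacking Msh2-Msh6, where displacement can rise. If displacement is heavy, I can use less polymerase, a 3′ nick or polymerase ε.

Then I can rank the corrected values. They are approximate, because polymerase may truly repair some molecules counted as background, so I will not choose strains on narrow differences.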